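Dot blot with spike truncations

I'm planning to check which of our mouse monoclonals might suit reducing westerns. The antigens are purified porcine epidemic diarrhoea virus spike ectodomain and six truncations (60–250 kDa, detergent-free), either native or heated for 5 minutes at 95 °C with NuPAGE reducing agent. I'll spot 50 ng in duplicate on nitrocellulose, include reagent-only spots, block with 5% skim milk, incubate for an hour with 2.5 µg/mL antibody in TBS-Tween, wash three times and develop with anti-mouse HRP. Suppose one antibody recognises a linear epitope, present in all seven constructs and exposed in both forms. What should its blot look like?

All seven constructs should give clear duplicate dots in both the native and the heated, reduced form, making 28 positive spots, with the reagent-only spots blank.

A linear epitope depends on a short stretch of sequence, which survives heating and disulfide reduction. About 50 ng of antigen is ample for an HRP readout with a working monoclonal at 2.5 µg/mL.

Could the heated proteins fail to stay on the membrane and give false blanks? That would take substantial precipitation in the tube or something that prevents binding. These samples are detergent-free, the DTT in the reducing agent does not stop adsorption, and nitrocellulose holds unfolded proteins of this size well. The load is also far below its capacity, so any modest loss would only lighten a dot.

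The intensities need not match exactly. At equal mass, a 60 kDa construct supplies roughly four times as many epitopes as a 250 kDa one, so the shorter truncations may look darker. An antibody with this pattern is a good candidate for your reducing westerns.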